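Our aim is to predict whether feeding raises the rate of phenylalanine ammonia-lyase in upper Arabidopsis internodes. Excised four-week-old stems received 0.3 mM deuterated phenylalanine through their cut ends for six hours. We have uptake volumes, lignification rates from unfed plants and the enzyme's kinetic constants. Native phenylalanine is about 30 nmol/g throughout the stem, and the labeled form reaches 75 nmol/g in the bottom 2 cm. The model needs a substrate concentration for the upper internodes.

Subtracting unfed lignin demand from uptake is the customary route, but it would falsely flood these internodes with substrate. The base apparently intercepts phenylalanine, and feeding seems to accelerate its consumption.

We will instead divide basal label by 20–30 and add the native pool: roughly 3 + 30 = 33 nmol/g. With Michaelis–Menten kinetics, unchanged enzyme levels and mixed pools, the predicted rate rises by about a tenth at most.

Because support for that divisor is narrow, we will measure both pools in successive 2 cm segments before accepting the prediction.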